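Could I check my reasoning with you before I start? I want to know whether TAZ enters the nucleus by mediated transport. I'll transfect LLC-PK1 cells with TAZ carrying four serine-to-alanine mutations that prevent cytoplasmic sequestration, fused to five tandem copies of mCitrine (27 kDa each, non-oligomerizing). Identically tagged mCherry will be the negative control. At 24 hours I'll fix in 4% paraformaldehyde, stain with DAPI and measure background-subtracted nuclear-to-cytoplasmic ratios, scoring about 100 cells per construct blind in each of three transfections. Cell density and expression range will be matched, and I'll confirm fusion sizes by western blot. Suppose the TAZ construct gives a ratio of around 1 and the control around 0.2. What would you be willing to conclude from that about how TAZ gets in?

The argument rests on making the protein too large to diffuse readily through nuclear pores. The familiar limit of roughly 40–60 kDa comes largely from inert tracers and compact proteins, and it describes a steep slowing rather than a sealed barrier. Five linked mCitrines form a flexible chain that might thread through more easily than a 135 kDa sphere, and TAZ is itself substantially disordered. However, the control contains the same chain and, at about 160 kDa, is smaller than the roughly 180 kDa TAZ fusion. Its ratio of 0.2 shows that the tag is effectively excluded in these cells over this period. Adding TAZ should not speed purely passive passage severalfold.

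A second possibility is that TAZ leaks in, or gains access during mitosis, and is then retained by partners such as TEAD. Binding can raise a steady-state ratio, but here it would have to hold most of the nuclear signal from an overexpressed protein supplied only by slow leakage or division. Mitotic capture would tend to produce a mixture of nuclear-positive daughter pairs and excluded cells. A broad shift across the population would make retention alone an unlikely explanation.

Cleavage also deserves a thought, because free mCitrine would give a ratio near 1. Small fragments would need to carry much of the total fluorescence, which the planned blot would readily reveal if probed for the tag.

With intact fusions, the result supports mediated nuclear entry of TAZ. A ratio of 1 does not imply free diffusion, since the relevant baseline for a protein of this size is 0.2, and ongoing export may offset import. The experiment does not identify a carrier, establish dependence on Ran or energy, or exclude additional diffusion by small, untagged TAZ.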